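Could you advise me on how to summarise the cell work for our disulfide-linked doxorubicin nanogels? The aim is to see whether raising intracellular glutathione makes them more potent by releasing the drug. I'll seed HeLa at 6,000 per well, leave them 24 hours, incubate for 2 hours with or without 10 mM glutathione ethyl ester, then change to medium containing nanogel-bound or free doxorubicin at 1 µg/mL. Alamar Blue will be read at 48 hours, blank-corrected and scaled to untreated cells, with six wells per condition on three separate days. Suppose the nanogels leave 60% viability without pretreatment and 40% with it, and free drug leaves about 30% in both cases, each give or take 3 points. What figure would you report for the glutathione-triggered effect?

I first wonder whether the ester itself reduces growth, since everything is scaled to untreated cells. To turn 60% into 40%, it would have to cut the signal by a third. That should also take the free-drug wells from 30% to about 20%, yet they stay at 30%. Glutathione could conceivably protect against doxorubicin just enough to hide a growth penalty, but that protection should apply to released drug too. An ester-only well would confirm this cheaply, but I see little room for it to explain the result.

I also consider whether added thiol could reduce the Alamar Blue or open the nanogels outside the cells. The medium is changed before dosing and the reading comes two days later, so carryover should be slight. Direct dye reduction would also raise apparent viability, which is the wrong direction. Intracellular glutathione will drift back towards baseline, but that only limits the size of the effect.

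I would report a 20 percentage point fall in viability, from 60% to 40%, against approximately zero for free doxorubicin. If the 3-point errors are independent, the uncertainty is about 4 points on that fall, or about 6 after subtracting the free-drug difference. Equivalently, the remaining viability signal is one third lower. I would calculate the contrast within each day and show all four conditions. This supports glutathione-enhanced nanogel activity at 1 µg/mL and 48 hours, consistent with triggered release, while a fold change in potency would need dose–response curves.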